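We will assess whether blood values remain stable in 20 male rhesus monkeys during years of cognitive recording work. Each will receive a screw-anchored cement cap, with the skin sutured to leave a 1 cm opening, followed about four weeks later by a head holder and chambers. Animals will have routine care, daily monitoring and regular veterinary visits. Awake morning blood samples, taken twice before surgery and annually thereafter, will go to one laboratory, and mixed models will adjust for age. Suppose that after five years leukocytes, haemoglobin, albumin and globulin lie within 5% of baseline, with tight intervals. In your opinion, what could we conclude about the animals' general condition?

You could reasonably conclude that the animals' general condition, as reflected in these blood values, was maintained over five years, with no sign of sustained systemic inflammation, anaemia or protein depletion.

The natural concern is the permanent skin opening, which gives bacteria and fungi a route in. Implant margins are commonly colonised and sometimes locally infected. For this to undermine the conclusion, however, it would have to impose a lasting systemic burden, and your panel is well suited to detecting one. Chronic inflammation tends to raise globulin, lower albumin and haemoglobin, and often raise leukocytes. It is implausible that a substantial burden across the group would leave all four within 5% of baseline with tight intervals. Brief local episodes could fall between annual samples, but they are a matter for daily care, and a persistent process would still be present at sampling.

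The comparison is also sound. Two baseline samples anchor each animal, awake morning collection and one laboratory limit technical variation, and the models account for age. The results would support stable general health during long-term implantation.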